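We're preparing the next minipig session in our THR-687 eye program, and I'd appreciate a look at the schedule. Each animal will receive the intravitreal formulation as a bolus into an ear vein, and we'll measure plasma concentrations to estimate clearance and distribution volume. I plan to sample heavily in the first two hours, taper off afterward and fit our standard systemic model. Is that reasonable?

Yes. THR-687's late plasma peak, around 12–24 hours rather than the predicted two, follows injection into the vitreous. With that route, timing differs among labs and drugs, so you would check it with extended sampling and fit a transit compartment for any delay.

Your dose goes into a vein, so it is in blood from the start and there is no absorption to delay. Take the first sample within minutes, follow the decline through its terminal phase, and fit your standard model with the whole bolus in the central compartment.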